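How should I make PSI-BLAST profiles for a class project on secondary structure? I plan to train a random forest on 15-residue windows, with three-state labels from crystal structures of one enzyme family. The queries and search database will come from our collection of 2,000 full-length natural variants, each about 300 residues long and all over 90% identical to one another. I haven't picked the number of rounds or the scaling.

Best answer: Searches that build on their own hits can wander away from what they were meant to describe. In a large database, that is probably why rounds 1 and 2 stacked can predict secondary structure better than round 3: distant relatives bring different local structures. The evidence is mixed, and UniRef90 users should test it themselves.

Your database has no distant relatives to recruit. At over 90% identity, everything qualifies in round 1, so later rounds draw on the same sequences.

Use the ordinary recipe. Request three rounds at an inclusion E-value of 0.001, set the hit limit to cover the collection, and keep the last profile. Expect early convergence. The usual sigmoid is fine too, because it preserves the ordering of scores on which your trees split.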